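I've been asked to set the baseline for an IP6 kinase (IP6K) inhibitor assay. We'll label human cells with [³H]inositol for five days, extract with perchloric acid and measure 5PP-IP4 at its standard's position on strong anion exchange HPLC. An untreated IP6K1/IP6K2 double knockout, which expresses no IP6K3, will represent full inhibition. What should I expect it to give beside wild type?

I notice that I'm naming a compound solely by when it leaves a column. Anything else leaving then gets added to its total, and becomes obvious only when the real thing is removed. Malaria researchers meet this on blots: a probable fragment of the tagged editing enzyme Cas9 can run with their tagged target, making a successful knockout look partial.

My counter sees tritium in every inositol phosphate, much as their antibody sees every tagged protein. So I could overestimate 5PP-IP4, and later call a fully effective inhibitor incomplete.

How much overlaps is something I have to look up. In a pyrophosphate-rich human line, the peak is largely IP6K-dependent even without treatment. Complete IP6K loss lowers it strongly but leaves an unidentified remnant, apparently a co-eluting species. A separate, earlier peak, I(2,3,4,5,6)P5 or its enantiomer, rises. That's my expectation, though it rests on one line and one method.

I'll run standards for both minor peaks and collect finely enough to integrate each alone, so the rise can't mask the fall. I'll normalise to lipid counts and repeat three times. Provided IP7 and IP8 are undetectable, the knockout's measured remnant will be my baseline for full inhibition.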